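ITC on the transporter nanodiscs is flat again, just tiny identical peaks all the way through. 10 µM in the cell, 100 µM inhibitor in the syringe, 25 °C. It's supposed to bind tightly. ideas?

My first bet is a binding enthalpy too small to see at 25 °C, which can happen however tight the binding is. Rerun at 10 or 15 °C, ideally with 20 µM transporter and 200 µM inhibitor, matching the DMSO on both sides.

If that's flat too, I'd consider these, in order:

- There may be few available sites. The scaffold contributes to A280 and some discs may be empty, so quantify the transporter on a gel. Check that the buffer has any ions needed for binding, then titrate a known ligand.
- The lipid may be soaking up the inhibitor. Those discs bring roughly 1 to 2 mM lipid, which can greatly weaken a greasy compound's apparent affinity. Remove empty discs using the transporter's tag, or compare in detergent.
- If the discs are DMPC-based, an inhibitor that enters through the bilayer may need far more than the roughly twofold excess you reach, possibly because it penetrates poorly. Compare inhibition or binding in native-like discs (4:1 POPE/POPG for an E. coli transporter).
- The syringe may hold less than you think. Spin the 100 µM solution and check it by UV or HPLC. If solubility is limiting, put 10 µM inhibitor in the cell and inject concentrated discs.

Run inhibitor into buffer and into empty discs too, since neither costs transporter. Extra heat with empty discs points to partitioning.

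Before spending another prep, try a thermal shift with and without inhibitor. A clear shift suggests that it binds, and if ITC still shows nothing, I'd get the Kd by radioligand binding or microscale thermophoresis.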